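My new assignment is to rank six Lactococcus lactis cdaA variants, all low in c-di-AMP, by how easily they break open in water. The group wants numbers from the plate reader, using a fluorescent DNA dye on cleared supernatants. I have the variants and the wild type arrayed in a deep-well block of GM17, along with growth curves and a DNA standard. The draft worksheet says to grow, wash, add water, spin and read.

The word on that worksheet that needs most thought is "grow". A reader can only detect DNA that escapes, and these mutants can stay largely intact after growth in GM17, heart infusion or salted broth. I could get precise readings that make every variant resemble the wild type. Washing will not fix that, probably because growth sets the turgor that cells bring to the shock. I therefore need a separate final culture.

1. I will raise starters in GM17 at 30°C without shaking, adding salt only where a strain requires it.
2. I will make glucose-yeast extract broth (GY) from 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter, leaving out NaCl.
3. Every strain goes into GY at 1:100, in independent replicates, until its OD600 is near 0.5. If one will not grow, I will find the least salt it needs and use that for all the strains being compared.
4. Additional mutant wells get 0.05, 0.1, 0.15 or 0.2 M NaCl. These rescue controls should release less DNA, and they stay out of the ranking.
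5. I will transfer 1.5 mL to tubes and pellet it at 12,000 × g for 3 minutes.
6. I will wash with 0.1 M K2HPO4, brought to pH 6.5 with phosphoric acid and containing 10 mM MgSO4, then with that buffer diluted tenfold. Each spin takes 1 minute, and I will save both washes.
7. Each pellet gets 100 µL of pure water and, within 1 minute, a 3-minute spin at 17,000 × g.
8. I will read supernatants and washes with dye, subtract matching blanks, convert to DNA with the standard and divide by harvest OD600.

The basis for this is qualitative and covers few mutants, so I cannot predict a fold difference. Before running the whole set, I will pilot one variant and the wild type in both GY and GM17. If nothing appears in the water or the washes, I will try another medium before calling anything stable.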